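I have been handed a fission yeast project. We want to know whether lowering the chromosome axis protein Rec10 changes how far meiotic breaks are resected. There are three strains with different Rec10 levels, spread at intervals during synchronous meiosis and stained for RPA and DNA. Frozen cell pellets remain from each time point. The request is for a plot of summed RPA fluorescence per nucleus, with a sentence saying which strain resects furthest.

Before I sum anything, I need to know where the RPA sits. In budding yeast spreads it can form large clumps in DAPI-poor regions. These become more common as the axis protein Red1 falls, and they occur even in rad50S cells, which make breaks but cannot resect them. Rec10 is related to Red1, so my plot could end up ranking clumps. That evidence comes from another species, so I will first overlay the two channels. If clumps are absent, I need no correction.

If they are present, this is my plan.

1. I will stain a rad50S version of each strain in parallel. A break-free control could miss clumps that need breaks to form.
2. I will compare prophase nuclei, checking spindles. Fission yeast has no Zip1, so I need its own stage markers.
3. I will outline each spread and draw a separate chromatin mask, leaving holes open. Filling or dilating it would let clumps in, and background subtraction would not remove them.
4. I will define clumps by large area and low DAPI, fixing cutoffs on rad50S images and applying them blind. A brightness cutoff might discard long, real tracks.
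5. I will score at least 100 nuclei per strain for clumps and keep every one, since exclusion would select differently in each strain.
6. On chromatin outside clumps, I will calculate summed intensity minus retained area times background per pixel. Contamination is clump intensity over whole-spread intensity, both background-subtracted.

This masking is unvalidated as a resection assay. Unless corrected rad50S signal approaches baseline and strain differences survive other reasonable cutoffs, I will infer nothing about resection from it.

The sentence about tract length must come from the pellets. On a hotspot Southern blot, resection smears the break fragment downward, while longer tracts destroy restriction sites and give bands above the parental fragment. I will express those as a fraction of lane signal, subtract time zero, and measure break levels separately.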